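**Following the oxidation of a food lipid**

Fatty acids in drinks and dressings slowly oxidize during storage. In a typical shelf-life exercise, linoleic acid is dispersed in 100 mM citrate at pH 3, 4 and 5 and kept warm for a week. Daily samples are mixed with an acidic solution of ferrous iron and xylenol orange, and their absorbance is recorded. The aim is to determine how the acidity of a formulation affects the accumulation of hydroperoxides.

Each formulation requires its own calibration line. The acid in the reagent does not make the samples equivalent, and citrate at pH 5 may yield roughly a quarter more signal than citrate at pH 3. A common line would report this difference as extra oxidation.

1. Dilute standards, preferably linoleic hydroperoxide, in each of the three citrate batches at 100 mM. Include a blank for each.
2. Freshly prepare 2.0 mM ferrous sulfate, 0.29 mM xylenol orange and 440 mM perchloric acid in 9:1 methanol/water.
3. Add 150 µL of this reagent to 30 µL of sample or standard. Measure at 570 nm after 15 minutes at room temperature.
4. Fit the linear region at each pH and calculate concentration as (sample absorbance − blank absorbance) / slope for that pH.
5. Compare accumulation using these concentrations.

The size of the effect rests on sparse evidence with cumene hydroperoxide and may differ for lipids. Confirm that a known addition of linoleic hydroperoxide is measured correctly in every formulation.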